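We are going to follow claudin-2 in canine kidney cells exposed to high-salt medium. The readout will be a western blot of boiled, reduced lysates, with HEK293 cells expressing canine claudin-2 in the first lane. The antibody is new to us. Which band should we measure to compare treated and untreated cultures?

Band intensity tracks claudin-2 only if the band depends on claudin-2. Alignment with the HEK293 lane would suggest this if the transfected and endogenous proteins always migrated together. However, an endogenous claudin can run far above its transfected counterpart, even when boiled and reduced, so position needs checking in your kidney cells.

Now treat each band as target signal plus background. Silencing the gene reduces the first term and should leave the second alone. Comparing silenced and control lanes thus locates the target without assuming any mass, provided the whole lane is visible.

Grow kidney cells with each of two independent claudin-2 shRNAs, and with a non-silencing control, to equal confluence and differentiation. Boil half of each lysate and warm the rest to 37 °C. Run them together, covering about 15 to 250 kDa, then probe and image the membrane uncut. Should a band sit high only in boiled samples, suspect aggregation and drop the boiling.

For the salt comparison, measure the band that both shRNAs reduce, at whatever height it appears.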